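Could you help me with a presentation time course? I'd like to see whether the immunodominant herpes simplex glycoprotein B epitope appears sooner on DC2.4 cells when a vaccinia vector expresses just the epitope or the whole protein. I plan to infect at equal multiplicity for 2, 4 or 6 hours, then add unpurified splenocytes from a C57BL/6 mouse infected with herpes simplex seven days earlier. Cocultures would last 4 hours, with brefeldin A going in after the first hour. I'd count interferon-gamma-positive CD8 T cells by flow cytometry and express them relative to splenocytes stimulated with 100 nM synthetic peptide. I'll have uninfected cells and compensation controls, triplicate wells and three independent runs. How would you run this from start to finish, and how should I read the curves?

Run it as planned; the curve that rises earlier indicates earlier presentation, probably from the epitope-only construct, which needs no proteasomal processing.

Stagger infections to finish together, wash, and add the same splenocyte preparation throughout. After coculture, stain for viability and CD8, fix, permeabilise and stain for interferon-gamma. Subtract uninfected background, normalise to peptide, and compare curves across runs. Presentation continues until brefeldin A arrives, so add an hour to each nominal time.

Cross-reaction with vaccinia should be negligible, since glycoprotein B-specific cells dominate this response, the viruses are unrelated, and both constructs share the vector. Concentrate on early points, because later convergence can simply reflect saturated T cell responses.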